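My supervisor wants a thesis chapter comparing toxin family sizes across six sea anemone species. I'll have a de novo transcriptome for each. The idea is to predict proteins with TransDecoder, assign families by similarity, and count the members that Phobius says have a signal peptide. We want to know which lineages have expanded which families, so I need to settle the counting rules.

I should trim and retest every family match with an early helix and no signal peptide before I count anything. Among ribbon worm toxin candidates, Phobius calls such helices where signal peptides are expected, and a single pass drops those proteins. If my anemones are affected unevenly, I could mistake filtering losses for family contractions. My own bet is that TransDecoder starts these proteins too early, leaving the signal peptide too far in to be recognized, though I wouldn't be surprised by a few real anchors.

For all six species, I'll find the methionine closest to each such helix, remove what precedes it and run Phobius afresh. Every altered start goes in my spreadsheet. Higher counts won't automatically be truer counts, so I'll retain the first-pass totals too.

Anemones are a long way from ribbon worms, so I'll align a sample of the proteins that flip against curated homologs. If I see secreted homologs beginning around my new starts, I'll count the flipped proteins as putative secreted members and show family sizes with and without them.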